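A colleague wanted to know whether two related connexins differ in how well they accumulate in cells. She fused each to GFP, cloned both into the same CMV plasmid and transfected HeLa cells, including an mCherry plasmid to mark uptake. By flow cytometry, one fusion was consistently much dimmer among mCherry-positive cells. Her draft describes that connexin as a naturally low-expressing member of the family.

The draft needs a second backbone before it can say this. A plasmid can hold back one coding sequence much more than its relative, so sharing a plasmid does not cancel its influence. Even a large gap may close elsewhere. The mCherry gate accounts for delivery, and repeat runs simply reproduce any construct effect.

She should transfer both fusions, with tags and Kozak sequences intact, into a vector with a different 5′ untranslated region. She should then run all four constructs together, using at least two DNA preparations of each. With both signals in the detector's linear range, she can subtract autofluorescence and calculate R = dim fusion signal / bright fusion signal for each vector.

If R shifts reproducibly, relative expression depends on the vector, and if it nears one, "naturally low-expressing" must go. A persistent gap would justify measuring mRNA and turnover. How often backbones mislead in this way is unknown, so she needs to test her own pair. Meanwhile, her claim should be confined to this plasmid in HeLa cells.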